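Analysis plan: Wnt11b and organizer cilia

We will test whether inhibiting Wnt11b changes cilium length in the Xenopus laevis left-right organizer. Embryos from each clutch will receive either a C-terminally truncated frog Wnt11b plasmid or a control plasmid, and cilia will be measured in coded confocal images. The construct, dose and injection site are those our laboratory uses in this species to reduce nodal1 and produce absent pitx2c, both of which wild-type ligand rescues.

We will use the existing construct unchanged. Comparing nearby endpoints by protein abundance and direction of phenotype becomes necessary when a truncation is copied to another ortholog, where the aligned cut may inhibit poorly. Here nothing is being transferred, and this exact reagent already shows rescuable inhibition under our conditions. An endpoint screen is therefore unnecessary.

We will average cilium length within each embryo and compare treatments in a linear model with clutch as a blocking factor. We will report the difference and its 95% confidence interval.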